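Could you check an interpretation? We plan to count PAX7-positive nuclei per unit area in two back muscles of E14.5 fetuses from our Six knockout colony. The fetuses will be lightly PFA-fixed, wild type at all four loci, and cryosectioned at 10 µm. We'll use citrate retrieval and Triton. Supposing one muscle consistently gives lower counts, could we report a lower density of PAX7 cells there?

Yes, after asking what any antibody count invites: could the cells be present but too faint? That becomes a danger when a perturbation pushes the identifying protein below the levels a protocol can detect. It is probably why Six1/2/4/5 knockouts look empty after citrate and Triton, and need 10 minutes in −20°C acetone and 10 minutes of drying before blocking.

Your fetuses share a colony with those mutants, but their Six genes are intact. Normal E14.5 muscle is exactly where the standard stain works. Run it as planned, treat each fetus as one paired comparison, and report the difference in density.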